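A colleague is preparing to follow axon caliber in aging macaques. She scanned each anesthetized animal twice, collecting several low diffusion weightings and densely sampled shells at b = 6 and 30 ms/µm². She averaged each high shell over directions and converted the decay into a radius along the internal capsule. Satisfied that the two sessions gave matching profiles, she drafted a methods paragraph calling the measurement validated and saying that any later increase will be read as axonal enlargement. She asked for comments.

The paragraph claims more than a rescan can show, because signal from other cells would bias both sessions equally. Your shells contain a stronger test. They give one radius from the spherical mean (SM) and another from the spherical variance (SV), and a single axonal compartment requires the two to match.

Fit each shell with spherical harmonics through order six, using a Rician likelihood. Divide the norms of the order-zero and order-two coefficients by the unweighted signal to obtain SM and SV. Average them within capsule segments until SNR is around 100 or better. Simulate your noise level too, since noise lifts weak SV signals and can create a false gap.

Estimate the intra-axonal parallel diffusivity D∥ from a standard-model fit at b ≤ 6. For each high shell, form y = √b·SM and, separately, y = b^(3/2)·SV/(2bD∥ − 3). Each version gives

r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with κ = 7γ²G²δ/(48D₀).

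Shell 1 is the lower one, γ is the gyromagnetic ratio, G the gradient amplitude, δ the pulse duration, and D₀ about 2.5 µm²/ms. Use only coherent segments, with negligible extracellular signal and δ ≫ r²/D₀.

Test the paired differences in each segment. For each animal, compare profiles with Lin's concordance and its accuracy coefficient, which is concordance divided by Pearson correlation. You want no consistent offset, and agreement between estimators close to that between sessions. If a gap appears, see whether it follows fiber dispersion or closes with plausible D₀ and, especially, D∥.

If it remains, report both as effective MR radii. Switching to SV will not remove glia, which may themselves change with age. Their somas cancel, but their thick processes can raise both radii, usually SM more. That explanation rests on simulations and is unproven in tissue. Even matching radii would not establish that an increase is axonal.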